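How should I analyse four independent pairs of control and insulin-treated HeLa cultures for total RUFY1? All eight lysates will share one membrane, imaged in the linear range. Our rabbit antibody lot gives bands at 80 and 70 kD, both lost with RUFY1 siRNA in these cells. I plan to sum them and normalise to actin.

**Best answer:** Variation between blots would be the common objection, but you have a single membrane. The statistics also depend on whether the summed bands are what their sizes suggest, since an unrelated protein can run level with an isoform and dilute a real change. Santa Cruz sc-398740 has that problem in HeLa: its 70 kD band survives knockdown, so only its 80 kD band is measured, as the long isoform.

That error requires a band that is independent of RUFY1, and both of yours disappear with the siRNA. Go ahead and sum the background-subtracted bands, divide by actin, and run a paired test on the logged values, with n = 4. You can report the result as total RUFY1.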